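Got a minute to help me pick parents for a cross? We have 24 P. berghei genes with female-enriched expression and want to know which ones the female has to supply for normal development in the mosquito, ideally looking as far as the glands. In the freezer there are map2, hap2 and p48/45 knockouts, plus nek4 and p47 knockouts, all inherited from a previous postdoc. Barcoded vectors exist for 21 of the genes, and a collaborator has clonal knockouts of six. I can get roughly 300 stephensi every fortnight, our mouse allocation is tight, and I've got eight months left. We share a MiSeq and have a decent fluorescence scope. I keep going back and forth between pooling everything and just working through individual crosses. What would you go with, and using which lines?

I'd pool all 21 vectors in the hap2 knockout, cross that to the nek4 knockout, and save individual crosses for the best three or four hits. The hap2 line supplies only functional females and nek4 only functional males, so your mutations enter through the mother. Avoid map2 here: it grows normally in blood but may impair sporozoite development, confounding your midgut and gland results. The p48/45 and p47 lines are leakier.

First check whether the hap2 line is marker-free, because you can't select the vectors with pyrimethamine if it's already resistant. If its cassette includes yfcu, recycle it with 5-fluorocytosine and reclone, allowing about a month. Otherwise, request a marker-free line. Genotype both parents, and check that ookinete cultures work from the mixture but neither alone. Both should exflagellate, since hap2 males fail at fusion.

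Transfect roughly 100 to 200 ng of each vector, including three or four neutral controls and a known maternal-effect gene such as a LAP family member. Do three independent transfections, mix each about 1:1 with nek4 parasites in a feeder mouse, and feed 100 mosquitoes per replicate. Budget roughly 10 to 12 mice, including donors. Sequence blood at the feed, 30 to 40 midguts around day 12, and the remaining mosquitoes' glands on day 21, normalising to the neutral controls. Aim for about 1,000 oocysts per midgut sample, since that bottleneck sets your noise.

Pilot one pooled cross through to the glands, which will also tell you whether you need bigger cages. If your hap2 knockout is barcoded, each mutant carries that barcode plus its own, so hap2 should stay near half the reads at every stage. If its share falls or becomes erratic in mosquitoes, change the female parent before scaling up.

Allow two months for setup, two for screening and three for validation, leaving one spare. Request the six clones now. Crossing each hit to nek4 and separately to hap2 tests whether the defect is really maternal. Bear in mind that the intact paternal copy can mask genes expressed in the zygote, ookinete or later, and knockouts that grow poorly in blood may be unscorable.

If you have no selectable female parent by the end of month two, switch to crossing those six clones individually, using ookinete cultures first to save mosquitoes. Leave the three genes without vectors unless they're among the clones.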